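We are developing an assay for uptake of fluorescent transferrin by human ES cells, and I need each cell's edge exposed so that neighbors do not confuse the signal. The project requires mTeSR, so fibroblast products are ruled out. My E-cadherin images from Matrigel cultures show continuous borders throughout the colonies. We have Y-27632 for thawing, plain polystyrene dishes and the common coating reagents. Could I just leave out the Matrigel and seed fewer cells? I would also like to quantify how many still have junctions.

Leaving out the coating will probably cost you the culture. Continuous Y-27632 lets these cells grow separately on untreated plastic in fibroblast-conditioned medium, but in mTeSR they fail to attach, probably for lack of attachment factors. Since your medium is fixed, change the surface to suit it.

Coat the dishes with poly-D-lysine. Prepare single cells with trypsin-EDTA and plate roughly 10,000 per cm² in mTeSR containing 10 µM Y-27632. Maintain that dose throughout, because the drug suppresses the ROCK and myosin II activity that supports junctions. Run the assay on day 2 or 3 and split every 3–4 days, as clusters form more readily in this combination. Allow about a day and a half per doubling.

For your junction measure, report the proportion of Oct3/4-positive cells showing a line of E-cadherin against a neighbor. Count 50–100 cells in five or more areas, in three independent experiments, alongside colony controls.

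Support for this approach is limited, so verify Nanog expression and colony recovery in your line. Keep the inhibitor equal across uptake groups, since it could itself affect uptake.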